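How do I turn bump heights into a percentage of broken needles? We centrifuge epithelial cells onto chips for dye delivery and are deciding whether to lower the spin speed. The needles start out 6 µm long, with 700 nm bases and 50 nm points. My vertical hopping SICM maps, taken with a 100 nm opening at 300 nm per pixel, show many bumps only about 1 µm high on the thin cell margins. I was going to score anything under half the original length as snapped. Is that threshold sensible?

No threshold on those maps can give you breakage. A low bump could be a stump, or it could be a collar of membrane around a whole needle whose exposed shaft went unseen.

SICM logs a height only when current falls to the setpoint. Your shafts slope about 3° from vertical and scarcely impede current, and their points are narrower than both opening and pixel. The pipette can slide past and stop on the membrane below.

Look at a cell-free area known to have standing needles. If it reads flat, your settings miss them. Do check, since this behaviour rests on few observations.

To score needles, slant the pipette and its hop direction to around 35° above the chip. Allow more than 6/sin 35°, or 10.5 µm, of travel, and rescan after turning the chip, because shadows run about 8.6 µm. Level the data and convert to height with w sin 35° + u cos 35°, where w runs back up the pipette and u is its upward perpendicular. Compare scanned and unscanned regions by electron microscopy before changing your spin, in case the probe itself breaks needles.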